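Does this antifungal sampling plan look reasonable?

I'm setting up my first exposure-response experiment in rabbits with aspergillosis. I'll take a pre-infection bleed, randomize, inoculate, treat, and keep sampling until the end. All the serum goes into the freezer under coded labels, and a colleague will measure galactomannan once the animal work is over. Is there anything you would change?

Best answer: Your pre-infection bleed sits unread until it is too late to act on it. Healthy rabbits sometimes carry a high galactomannan index that persists, making any drug response uninterpretable even after baseline subtraction. You would discover that only after using them.

Run samples during acclimatization, confirm anything above your preset cutoff (start from 0.5) with another bleed, and swap out persistent positives. Check again within a day before inoculation, with results in hand before randomizing. Batch the rest. How common this is remains unclear, and your own screen will tell you.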